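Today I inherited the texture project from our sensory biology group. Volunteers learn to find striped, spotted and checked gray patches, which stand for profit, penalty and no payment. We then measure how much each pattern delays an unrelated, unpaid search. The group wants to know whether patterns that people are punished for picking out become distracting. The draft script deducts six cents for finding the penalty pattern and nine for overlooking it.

Is finding it actually punished? Correct minus missed comes to plus three cents, so no. I'll zero every miss and timeout. Finding the penalty pattern will lose ten cents four times in five and win ten otherwise, with profit reversed and neutral unpaid. My instinct says volunteers will quit responding, but with colors they mostly persist. I'll verify that for textures, block by block. To keep successful selections level, each trial gets the pattern currently trailing. I'll also ask what drove their earnings, since purposeful skipping predicts penalty capture among those who know.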